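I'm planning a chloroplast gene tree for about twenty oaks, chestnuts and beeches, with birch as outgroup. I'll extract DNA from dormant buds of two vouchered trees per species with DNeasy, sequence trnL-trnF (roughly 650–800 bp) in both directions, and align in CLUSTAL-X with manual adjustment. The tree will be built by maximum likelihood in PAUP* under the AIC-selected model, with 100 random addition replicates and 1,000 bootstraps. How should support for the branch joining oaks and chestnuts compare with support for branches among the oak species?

Let's ask how many substitutions each branch has to work with. Beeches split from the oak and chestnut lineage long ago, leaving a long stem on which shared changes could accumulate. Oak species diverged more recently, and their chloroplast DNA evolves slowly. In 650 to 800 bases, we might expect roughly tens of changes across the deep split, but only zero to a few between oaks. Since about three uncontradicted changes give 95% bootstrap support, that contrast matters.

Could our method create it? We apply one model throughout, but its errors needn't cancel, because birch and beech sit on much longer branches and could attract each other. However, divergence here is far from saturation, likelihood corrects for repeated substitutions, and beech is independently expected to lie outside oaks and chestnuts. Another method should recover the same split.

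We also aren't comparing like with like biologically. Oaks exchange chloroplasts through hybridisation, whereas oaks and beeches do not. Two trees of one oak species may therefore group by geography. That can scramble the species groupings, but it won't erode the deep branch.

So we should expect strong support for oaks plus chestnuts, probably around 95 to 100%, and much weaker support among oaks, with many branches below 70% or collapsing into polytomies. A few larger oak groups may hold, but oaks may not even resolve as a single group apart from chestnuts. More search replicates won't supply the missing characters.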